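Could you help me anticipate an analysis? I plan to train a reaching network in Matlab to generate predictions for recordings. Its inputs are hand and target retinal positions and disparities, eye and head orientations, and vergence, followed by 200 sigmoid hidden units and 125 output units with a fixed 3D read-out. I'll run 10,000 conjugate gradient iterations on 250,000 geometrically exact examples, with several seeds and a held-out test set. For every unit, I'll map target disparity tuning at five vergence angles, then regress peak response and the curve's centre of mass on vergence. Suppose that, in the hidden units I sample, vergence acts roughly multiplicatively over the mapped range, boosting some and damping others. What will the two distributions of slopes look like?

A sigmoid hidden unit passes a weighted sum of its inputs through a fixed nonlinearity, so vergence moves its operating point along that curve. Where the sigmoid is roughly exponential, this added input effectively scales the response. In the regime you describe, activity is therefore approximately g(v) × f(d), where f is the disparity tuning and g is a vergence-dependent gain.

Your two measures treat that gain differently. The peak is g(v) times the maximum of f, so it follows the gain directly. The centre of mass is the sum of disparity times response divided by the summed response, so the gain cancels. This holds even for monotonic tuning curves, provided you map the same disparity range at each vergence.

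Could the result just reflect your choice of 200 hidden units? Network size could affect how the work is shared, and hence how strong individual gains are. To change the qualitative prediction, however, it would have to make vergence shift or reshape the curves, and you have specified that it scales them. The cancellation happens within each unit, however many others there are.

So the peak-response slopes will form a broad distribution spanning zero, with positive values for boosted units and negative values for damped ones. It need not be symmetric or bimodal, and its mean could be near zero despite strong modulation. The centre-of-mass slopes will cluster tightly around zero, with small residuals where scaling is imperfect, such as in units approaching saturation. Since the slopes have different units, express them as fractional change in peak and fraction of the mapped disparity range per degree of vergence when comparing them.

For recorded neurons resembling these hidden units, you would predict that vergence raises or lowers firing while leaving the position of disparity tuning nearly unchanged.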